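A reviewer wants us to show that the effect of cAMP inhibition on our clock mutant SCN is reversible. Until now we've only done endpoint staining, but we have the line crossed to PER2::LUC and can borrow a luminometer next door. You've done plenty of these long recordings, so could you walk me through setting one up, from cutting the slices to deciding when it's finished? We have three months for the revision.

I'd record each slice through baseline, inhibitor and two washouts, allowing three to four weeks per run. That just leaves time for a pilot and two main runs. Aim for six animals per group, with mutants and wild types each receiving drug or vehicle.

Match the age used for your staining. Cut 300 µm coronal vibratome slices in ice-cold HBSS, trim closely around the paired SCN, and place each on a 0.4 µm Millicell insert in a 35 mm dish. Underneath, add 1.2 mL phenol red-free DMEM with 10 mM HEPES, 0.35 g/L bicarbonate, 2% B27, glutamine, antibiotics and 0.1 mM luciferin. Seal with a coverslip and vacuum grease, because drying ruins long runs. Record at 36 to 37°C without CO2, reading every 10 minutes, and check first that the borrowed instrument holds temperature.

Collect five to seven days of baseline, then treat with your original inhibitor and concentration for the original duration, or three to four days if that was too brief to assess rhythms. Keep DMSO at or below 0.1%. To wash out, rinse three times for 10 minutes in warm medium and move the insert to a fresh dish. Record for three to seven days, then transfer to fresh medium again. After MDL-12,330A or H-89, Bmal1 null slices often need this second change even when wild types restart at once, so stopping early can make the effect look irreversible. Your pilot will show whether your mutant needs it. Handle vehicle slices identically, and move a few extra mutants into fresh drug each time, since medium changes alone can restart rhythms.

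Record for at least another seven days. Define recovery beforehand, for example as three consecutive peaks with amplitude and spacing within the vehicle range. If your mutant is irregular, use peak counts and intervals instead of fitted periods. Finish when that criterion is met, or ten days after the second washout, and report the fraction recovering after each. Only then try 10 µM forskolin on flat slices to check responsiveness, though this doesn't count as reversal.

If the pilot doesn't recover after both washouts, lower the dose or shorten exposure. MDL-12,330A in particular can have lasting effects, so Rp-8-Br-cAMPS is a useful alternative for testing the PKA arm. Fix the slices afterwards, plus a parallel set during treatment, so you can tie reversal to your original staining readout.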